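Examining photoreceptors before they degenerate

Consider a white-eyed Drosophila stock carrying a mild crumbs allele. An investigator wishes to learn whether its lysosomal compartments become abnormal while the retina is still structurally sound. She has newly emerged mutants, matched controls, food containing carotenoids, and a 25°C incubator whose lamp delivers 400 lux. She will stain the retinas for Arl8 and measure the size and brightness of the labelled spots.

She should provide five days of twelve hours at 2,100–2,500 lux and twelve hours of darkness. This mutant's retina tolerates ten such days. Gentler lighting seems prudent for unpigmented eyes, but the phenotype requires light, so dimming risks a false negative. Constant illumination also hides it by clustering Arl8 in controls.

Because the minimum intensity is unknown, she should verify that controls show Arl8 rows near the rhabdomere bases, which appear reliably only with bright days. Phalloidin should confirm intact mutant rhabdomeres.

Other mutants require pilots: some degenerate under dimmer cycles, and some reveal other defects in room light.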